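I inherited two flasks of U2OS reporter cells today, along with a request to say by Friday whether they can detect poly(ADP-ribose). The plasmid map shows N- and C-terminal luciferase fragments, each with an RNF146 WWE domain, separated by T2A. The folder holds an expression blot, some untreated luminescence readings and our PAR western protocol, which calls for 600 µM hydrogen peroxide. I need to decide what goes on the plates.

My biggest decision is to leave that 600 µM behind. At 30 minutes this sensor should pick up about 12.5 µM and peak near 50 µM, with less light thereafter. I could end up condemning perfectly good cells. Nor would darkness mean the PAR had gone. Peroxide may impair the luciferase readout, although that explanation is unconfirmed.

I also need to tell changes in PAR from changes in the enzyme. I'll look in the freezer for the matched line with the nonbinding R163A WWE on the N-terminal fragment. The same T2A layout should keep its two fragments balanced.

On Tuesday I'll put 12,000 cells per well into 96-well plates, with eight wells per condition for each line. On Wednesday they get vehicle or 3.1, 6.25, 12.5, 25, 50, 100 or 200 µM peroxide. I want the whole series because the ceiling has only one cell line behind it, and my medium and density could move it. If cells are scarce, I'll use 25 µM alone to stay clear of suppression.

After 30 minutes I'll aspirate, add medium with D-luciferin at 150 µg/mL, allow four minutes, and take one reading. I don't need kinetics or a PARG inhibitor for this.

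At every dose I'll calculate fold change = mean treated light / mean vehicle light, separately for each line. If the sensor goes up while the mutant stays level, I'll call it PAR. If they sink together, that is interference and says nothing about PARP inhibition. A downward slope sends me to lower doses before I consider new timing or recloning. Some lines barely respond to peroxide, so my fallback is methyl methanesulfonate at a few hundred micromolar.

On Thursday, using plates seeded Wednesday and a dose short of the peak, I'll check that blocking PARP lowers the light and blocking PARG raises it. I won't let a blank western overrule that, since blots can miss this little PAR.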